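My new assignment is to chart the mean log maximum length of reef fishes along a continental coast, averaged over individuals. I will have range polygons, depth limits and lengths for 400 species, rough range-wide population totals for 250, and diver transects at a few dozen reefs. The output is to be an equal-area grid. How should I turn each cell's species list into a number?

The target depends on local proportions, yet almost everywhere I would know only presence and a grand total. It's tempting to manufacture the proportions from those. But an unweighted average is biased only when frequency and trait vary together, and guessed frequencies can cost more accuracy than that bias does.

Here the guess would be population divided by range area. A patchy, schooling damselfish could then swamp cells where it is rare, making those reefs look like communities of small fish. I would also have to discard 150 species.

Equal weights usually do as well or better in winter bird maps, probably because crude weights favour the wrong species. Fish could differ, especially if small species consistently outnumber large ones, so this needs testing.

I'll begin by trimming ranges to depth and taking the plain mean of log length over every species listed in a cell. On each surveyed reef I'll check whether log abundance tracks log length. I'll also reserve well-separated reefs, calculate their means from effort-corrected counts, and compare R² and slope for plain and weighted maps built from the same 250 species. Unless weighting improves that comparison, I'll deliver the equal-weight map with all 400.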